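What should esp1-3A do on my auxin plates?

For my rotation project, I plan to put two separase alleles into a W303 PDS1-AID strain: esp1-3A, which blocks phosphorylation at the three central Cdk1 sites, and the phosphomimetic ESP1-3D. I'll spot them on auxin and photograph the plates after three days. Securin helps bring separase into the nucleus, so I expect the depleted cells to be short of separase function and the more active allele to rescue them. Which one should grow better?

Best answer: Add a row with extra wild-type ESP1, and use it to decide what better growth means before you interpret either mutant.

In W303 at 25°C, expect esp1-3A to restore growth partly, and expect ESP1-3D and extra wild-type ESP1 to make it worse. Securin does help separase enter the nucleus, but it also inhibits it, and these depleted cells are sick from too much separase activity. Your reasoning would label the rescuing allele as more active when it is probably less active. You can't borrow a prediction from pds1Δ either, since both alleles harm that strain.

Set it up like this:

1. Transform your PDS1-AID OsTIR1 strain separately with empty centromeric vector, the same vector carrying wild-type ESP1, and matching constructs for the two alleles.
2. Include a known mild esp1 hypomorph if you can get one. Extra ESP1 only shows what raising activity does, and the hypomorph checks the other direction.
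3. Grow the cultures under plasmid selection and match their densities.
4. Spot ten-fold dilutions with and without 500 µM indole-3-acetic acid, and incubate at 25°C.
5. Compare extra ESP1 with empty vector first. Then compare each allele with wild-type ESP1 in that same degron background.

Check your genotype too, because 3A does not rescue depleted cells that also lack CDC55.

If extra ESP1 rescues your strain, that points to too little separase, and the reading I've described doesn't apply. If it changes nothing, the assay is uncalibrated and you shouldn't assign a direction. Even a clear growth difference only suggests activity, since altered localization or binding could look the same.

If extra ESP1 worsens growth only on auxin, as expected, report the allele that improves growth as probably less active and the one that worsens it as probably more active.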